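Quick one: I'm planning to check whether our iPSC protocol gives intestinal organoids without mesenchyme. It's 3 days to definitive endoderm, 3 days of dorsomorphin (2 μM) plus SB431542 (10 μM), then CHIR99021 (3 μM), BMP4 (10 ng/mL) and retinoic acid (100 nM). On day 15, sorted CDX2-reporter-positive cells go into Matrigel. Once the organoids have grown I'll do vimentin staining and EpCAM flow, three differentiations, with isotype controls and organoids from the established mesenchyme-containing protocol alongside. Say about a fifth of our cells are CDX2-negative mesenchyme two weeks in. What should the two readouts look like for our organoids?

A cell in this culture is first committed to endoderm and then pushed towards intestine. By day 14 it has mesenchymal neighbours, but on day 15 it is separated from them, waits in suspension and is selected by its own reporter. Fluorescent protein generally lasts far longer than that wait, so its label remains valid. The CDX2-negative fifth goes to waste.

A mesenchymal cell could slip through as a sorting error or stuck to a positive cell. With singlet gating and a typical purity of roughly 98%, such cells would make up at most about 2% of those plated. They would need to outgrow the rapidly dividing epithelium by more than three doublings to regain their former share, which is unlikely under conditions favouring epithelial growth.

The sorted epithelial cell also loses its junctions and matrix contact, which might encourage a mesenchymal state. Its likelier response, however, is to die. A survivor attaches to laminin within hours, then divides and polarises over days, so any brief stress response should have passed long before measurement.

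The organoids should therefore be almost entirely EpCAM-positive, roughly 95% or more of live single cells, with essentially no vimentin staining beyond an occasional stray cell and no surrounding stromal layer. The established protocol should show vimentin-positive cells around the epithelium and a distinct EpCAM-negative population. That contrast would support mesenchyme-free organoids from the protocol with its sort included.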